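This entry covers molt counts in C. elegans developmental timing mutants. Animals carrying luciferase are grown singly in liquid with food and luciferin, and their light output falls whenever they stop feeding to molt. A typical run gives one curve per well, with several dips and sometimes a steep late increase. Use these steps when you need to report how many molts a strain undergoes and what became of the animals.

1. Recover any animal whose signal rose in place of a dip, and examine its head. It may have failed to shed its pharyngeal cuticle, so do not assume bursting or death. Take it from the assay well, because the same genotype can look normal on agar.

2. Keep well identities, and collect siblings with normal curves. This ties anatomy to signal.

3. Compare mouth and vulva using differential interference contrast. Cuticle attached through the mouth plug indicates failed shedding, while tissue expelled through the vulva indicates bursting. Retained late embryos argue against immediate death, though retention may simply reflect starvation.

4. Count events in order, since mutant stages can run long. Flag incomplete dips as possibly aberrant.

5. Enter confirmed failures as attempted molts, separately from completed ones. Omitting them falsely suggests an early end to molting.

6. Mark counts from burst animals as minimums, because rupture can hide later molts.

7. Record culture conditions and verify each new genotype or molt. The supporting evidence is limited to endpoint microscopy of lin-28; lin-46 mutants.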